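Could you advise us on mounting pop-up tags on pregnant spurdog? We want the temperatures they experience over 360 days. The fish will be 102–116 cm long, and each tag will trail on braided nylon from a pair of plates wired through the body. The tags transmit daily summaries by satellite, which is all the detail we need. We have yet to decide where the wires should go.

Finding the tags afterwards is what worries most people, but transmitted summaries spare you that search.

What I notice is that you are asking living tissue to restrain a towed object for a very long time. Even a gentle load, if it never lets up, can draw a fine fastening through anything soft.

If you choose the convenient muscle toward the back of the first dorsal fin, both wires will have only that kind of support. They can travel out through it, presumably because the tag drags on them, and tags then come off after some six to seven months. Your temperature histories would lack whole seasons.

I would place the front wire through the cartilage at the base of the first dorsal spine. Experience is limited, but this can last the year in females like yours. Begin with a dead specimen of the same size, to learn the depth and the clearance from the vertebral column. On the live fish, line up the front holes with the spine's base and pass a hollow needle from flank to flank through the firm cartilage, avoiding the hard spine. Keep the rear needle parallel, in muscle one hole spacing behind, and secure the plates with 0.8 mm stainless wire over 3 mm silicone pads.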